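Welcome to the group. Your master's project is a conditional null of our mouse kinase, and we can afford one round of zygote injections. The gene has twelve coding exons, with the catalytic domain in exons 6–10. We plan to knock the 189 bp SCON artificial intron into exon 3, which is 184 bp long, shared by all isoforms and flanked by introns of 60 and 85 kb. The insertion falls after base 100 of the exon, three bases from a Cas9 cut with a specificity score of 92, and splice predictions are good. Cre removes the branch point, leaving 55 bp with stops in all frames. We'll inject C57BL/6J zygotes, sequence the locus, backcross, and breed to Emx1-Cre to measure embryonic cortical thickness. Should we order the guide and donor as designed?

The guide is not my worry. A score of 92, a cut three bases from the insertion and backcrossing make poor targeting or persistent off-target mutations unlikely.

What matters more is whether every message made after Cre has to contain the stops. If the 55 bases stay in, translation ends well before the catalytic domain. Skipping all of exon 3 would also give a null, because losing 184 bases shifts the frame. However, removing the branch point disables only the acceptor end of the artificial intron. Its donor remains after base 100, and the next working acceptor belongs to exon 4.

Results differ between labs on whether those two get spliced together, but such a splice would remove the stops together with the last 84 bases of exon 3. That is exactly 28 codons, so the message would stay in frame, escape nonsense-mediated decay and encode the whole catalytic domain. I cannot tell how often that splice would occur, or whether the shortened kinase would work, and good splice scores settle neither point. But a normal cortex would then tell you nothing, and your only injection round would be spent.

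I would not order this design. Move the insertion so that the downstream piece is not a multiple of three, for example after base 101, leaving 83. Recheck the guide and splice predictions there, and confirm from the sequence that joining the upstream piece to exon 4 reaches an early stop. Then the allele should be null whether the remnant is retained or spliced away.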